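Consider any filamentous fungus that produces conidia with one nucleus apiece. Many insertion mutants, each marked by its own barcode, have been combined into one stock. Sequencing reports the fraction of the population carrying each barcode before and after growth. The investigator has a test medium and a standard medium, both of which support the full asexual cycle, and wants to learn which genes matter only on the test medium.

Start with the measurement, log2(final fraction / initial fraction), averaged over a gene's barcodes. Each value contains a repeatable effect and a random error. With independent errors of equal variance, the correlation between replicates is

R = repeatable variance / (repeatable variance + error variance).

Yeast cells separate and remix in a flask. Hyphae remain joined, so accidents of germination may govern the harvest. Liquid mycelium can give R near 0.1, meaning roughly nine-tenths of the variance is noise. Sporulation returns nuclei to mixable particles, and new conidia from agar can give about 0.6.

The default design follows. Reserve fresh conidia as a reference, plate the remainder on both media, and sequence the mixed new conidia from each replicate. Since the repeatable part now includes sporulation ability, use the standard medium to filter out general defects. Accept genes with fitness below −1.5 and fitness/standard error below −3 against both the reference and that control.

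Evidence is limited, the cause is unsettled, and a shared reference can inflate R. A pilot should therefore examine known pathway mutants alongside replicate correlations.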